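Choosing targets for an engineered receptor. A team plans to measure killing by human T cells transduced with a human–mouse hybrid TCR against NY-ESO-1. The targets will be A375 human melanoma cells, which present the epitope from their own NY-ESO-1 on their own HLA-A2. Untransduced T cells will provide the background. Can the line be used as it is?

A killing assay reflects the target's presentation as well as the receptor's quality. On mouse B16, NY-ESO-1 single-chain trimers of HLA-A2/H-2Kb go unrecognized when built with mouse β2m plus Y84A or a disulfide trap. There, one combines the human β2m leader, human β2m, native Y84 and H74L, and checks negatives against peptide-pulsed targets.

A375, however, presents the epitope naturally and is killed by T cells with a functional NY-ESO-1 receptor. The hybrid here is the TCR, and no trimer is involved. Run the assay on unmodified A375 as planned.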